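Some reads in an RNA sequencing library contain the sequence of the primer used to build it. Possibly the copying enzyme runs along the primer and then jumps to another template, giving a product that passes for a real tag. More generally, a procedure can produce the very kind of thing it is meant to find.

Exercise.

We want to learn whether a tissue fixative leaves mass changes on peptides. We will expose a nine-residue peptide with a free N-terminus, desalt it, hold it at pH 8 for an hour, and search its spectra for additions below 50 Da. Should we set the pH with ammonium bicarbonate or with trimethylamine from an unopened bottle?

Solution. The pH step corresponds to library building, and a peptide altered during it corresponds to the false tag. Our search would accept either origin, so we could credit the fixative with chemistry that happened afterwards. The resemblance is one of logic only, and the culprit here has to be known from amine chemistry.

Choose ammonium bicarbonate. Trimethylamine can contain formaldehyde even when unopened or distilled, and this adds 12.000 Da to peptide N-termini, just as a formaldehyde fixative can. Yields in dilute base may be small, but even a small peak could mislead. If trimethylamine is unavoidable, first give it 20 minutes at room temperature with n-propylamine at 7–9 mol% to trap the aldehyde. Carry unexposed peptide through the same steps, and confirm that it shows no +12 peak.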